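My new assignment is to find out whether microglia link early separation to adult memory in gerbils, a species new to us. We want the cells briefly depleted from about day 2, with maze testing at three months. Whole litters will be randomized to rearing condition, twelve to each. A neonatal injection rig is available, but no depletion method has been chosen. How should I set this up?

One unusual mother shouldn't drive the result, with that many randomized litters. What concerns me is that getting any agent to these cells may provoke them. Controls would then carry a hidden challenge, which might turn a tolerable stress into a harmful one.

Clodronate liposomes suit a brief depletion, but even empty ones can alter microglia in newborn rats. I can only suspect this in gerbils, and its behavioral importance is unsettled. Still, I could end up preventing a deficit that I'd helped induce, and calling that the mechanism of separation.

I'll use liposomes, with four treatments under each rearing condition: no injection, saline, empty liposomes and clodronate. A pilot will confirm depletion and compare the percentage of unbranched microglia 24 hours after saline or empty liposomes. Before crediting any rescue, I'll need separation to impair saline and uninjected gerbils about as much as those given empty liposomes.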